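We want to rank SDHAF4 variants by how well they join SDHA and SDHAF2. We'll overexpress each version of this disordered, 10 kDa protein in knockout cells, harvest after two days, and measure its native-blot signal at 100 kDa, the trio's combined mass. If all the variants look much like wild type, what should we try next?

Your score credits everything at one gel position to one species. Since mobility reflects shape and charge along with mass, something else can supply that signal and flatten real differences. On activity gels, EGFP-tagged SOD1 overlaps the mouse cell's own enzyme, which probably makes poor variants look healthier.

Your extra signal could come from SDHAF4 itself. When purified or overexpressed, it can form oligomers, one running near 100 kDa beside free SDHA and SDHA–SDHAF2. Its complexes with SDHA can run near 150 kDa instead. A variant that cannot bind might thus score as normal.

Not every lab sees this pattern, so your next move is to map your own gel. Run each purified protein alone, including a dilution series of SDHAF4. Alongside, load your extracts and verified preparations of SDHA–SDHAF2, SDHA–SDHAF4 and the trio, held at 4 °C. Probe from top to bottom for all three proteins, and measure each variant's expression, because excess may encourage oligomers. Then rescore at the position of the SDHAF4-containing complexes, using SDHAF2 signal there as evidence for the trio. Trust the ranking where co-immunoprecipitation with SDHA agrees.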